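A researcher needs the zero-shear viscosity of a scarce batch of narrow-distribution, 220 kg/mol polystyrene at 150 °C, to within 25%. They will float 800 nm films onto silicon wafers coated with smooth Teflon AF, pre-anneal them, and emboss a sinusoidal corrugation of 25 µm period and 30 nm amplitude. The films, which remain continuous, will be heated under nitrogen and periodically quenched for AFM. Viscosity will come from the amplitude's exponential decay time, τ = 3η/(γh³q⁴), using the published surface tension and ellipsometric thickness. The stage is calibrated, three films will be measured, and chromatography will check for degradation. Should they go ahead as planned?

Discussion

The formula assumes slow, shallow, Newtonian flow over a surface where the melt does not slide. Each condition can be compared with the 25% allowance.

For a 25 µm period, q is 0.25 per micrometre and qh is 0.2, so the thin-film approximation costs roughly 7%. The amplitude is under 4% of the thickness, which keeps the decay linear. Taking a surface tension near 30 mN/m and a viscosity of order one to ten million pascal seconds gives decay times from half a day to several days. That is far longer than chain relaxation, so zero-shear behaviour applies and brief quenches matter little. Confinement is negligible too, as 800 nm is about sixty times the radius of gyration.

The lower boundary is more troubling. Polystyrene of 220 kg/mol is well entangled, and smooth Teflon AF offers it very little grip. With a slip length b, the decay rate is multiplied by 1 + 3b/h, and the inferred viscosity is divided by the same factor. A slip length of only 90 nm makes the answer 25% low, while 800 nm makes it four times too low. Hundreds of nanometres or more are plausible for entangled chains on such a coating, although the actual value is uncertain.

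Nothing in the plan would expose this. A viscous film that slides relaxes with the same clean exponential as a less viscous film that sticks. Three films of equal thickness would agree, remain continuous and give unchanged chromatograms.

They should change the substrate before spending the batch, floating the films onto clean silicon with its native oxide and pre-annealing so that adsorbed chains anchor the melt. An immobile layer of around 10 nm would shift the result by only about 4%. As a single safeguard, make one of the three films 500 nm thick and confirm that it returns the same viscosity. I am fairly sure that slip on Teflon AF is too large a risk for the accuracy required.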